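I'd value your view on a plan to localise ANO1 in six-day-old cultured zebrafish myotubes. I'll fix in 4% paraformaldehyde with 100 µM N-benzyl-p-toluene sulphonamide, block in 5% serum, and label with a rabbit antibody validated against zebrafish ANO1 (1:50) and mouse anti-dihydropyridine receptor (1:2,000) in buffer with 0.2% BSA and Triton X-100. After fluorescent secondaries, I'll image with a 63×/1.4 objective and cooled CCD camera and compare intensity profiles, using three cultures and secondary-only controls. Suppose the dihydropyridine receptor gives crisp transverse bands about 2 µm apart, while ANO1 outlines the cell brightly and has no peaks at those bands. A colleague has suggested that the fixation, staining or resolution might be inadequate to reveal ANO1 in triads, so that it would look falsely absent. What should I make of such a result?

Let's follow the myotube into the fixative. It could contract before cross-linking takes hold and distort its striations, but the sulphonamide inhibits myosin and limits that. ANO1 is an integral membrane protein, so we would not expect it to leave the triads and reach the surface in those few minutes. The crisp bands at about 2 µm also tell us that the organisation survived.

Next, we follow the antibodies inward. Triton opens the membranes, and the dihydropyridine receptor signal shows that both primary and secondary antibodies reach the triads. Meanwhile, the bright outline, given clean secondary-only controls, shows that the ANO1 epitope survives fixation and detergent. To hide a substantial triadic pool, we would need ANO1 to be masked or extracted almost completely there while staying readily detectable at the surface. That is possible in a crowded junction, but nothing here points to it.

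Finally, we collect the light. A 1.4 aperture gives roughly 0.25 µm lateral resolution, about eight times finer than the band spacing. We cannot separate a T-tubule from its adjoining sarcoplasmic reticulum, but we do not need to, because ANO1 concentrated in either would produce peaks at those bands. Out-of-focus surface fluorescence could obscure a weak signal, though it is unlikely to erase strong banding in a cell where the other channel is crisp.

We should therefore read this as ANO1 lying predominantly in the surface membrane of these six-day myotubes, with no detectable enrichment at triads. The receptor staining and the bright ANO1 outline together answer your colleague's objection well. A small pool below the detection limit remains possible, but it does not change that localisation.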